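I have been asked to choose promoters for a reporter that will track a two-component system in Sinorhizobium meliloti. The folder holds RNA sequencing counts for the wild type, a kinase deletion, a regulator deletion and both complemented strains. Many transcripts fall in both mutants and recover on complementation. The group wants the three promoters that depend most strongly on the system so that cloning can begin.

Ordinarily I would rank the shared decreases, but that could select promoters that work perfectly well without this system. Either mutant retains a partner that might disturb transcription on its own. Complementation would cure that disturbance too, so it cannot validate my shortlist.

I will first delete both genes, unmarked and in frame, and profile that strain alongside the others. My candidates will be transcripts that fall in the double relative to wild type and recover when both genes return. Decreases confined to the singles are possible side effects and stay off the cloning list.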